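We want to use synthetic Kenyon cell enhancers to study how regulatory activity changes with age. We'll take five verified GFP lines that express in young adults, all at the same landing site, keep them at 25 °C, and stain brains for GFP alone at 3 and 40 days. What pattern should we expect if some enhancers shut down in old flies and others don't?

Best answer: Notice that you'll be inferring what cells are doing without separately seeing that they remain. A light goes out either when it is switched off or when the lamp is removed, and measuring the light won't tell you which.

Shutdown would give you lines that are green at day 3 and dark at day 40. So would Kenyon cells that die or change identity in those lines, and you would then mistake a cellular defect for gene regulation. Reporter-negative lines can lack a Kenyon cell marker too, although the cause is unsettled, and whether this develops with age is only a suspicion. Lines that stay bright can't answer for the others, even with verified inserts at one site.

Add mouse anti-Dachshund to your rabbit anti-GFP at both ages, with about ten brains per line. Dachshund labels other neurons as well, so locate the Kenyon cell clusters by anatomy and compare their size and intensity with age-matched positive brains. True shutdown should leave a normal marker pattern with no GFP. Where both signals vanish from the clusters, report enhancer activity at that age as inconclusive.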